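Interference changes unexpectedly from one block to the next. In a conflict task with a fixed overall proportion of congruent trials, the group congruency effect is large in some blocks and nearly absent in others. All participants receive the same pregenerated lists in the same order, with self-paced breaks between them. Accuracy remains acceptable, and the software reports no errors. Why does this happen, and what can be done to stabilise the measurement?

The likeliest cause is the lists themselves. Because everyone gets the same order, quirks of each list are confounded with block and never average out. Check these in order:

1. Blocks may differ in composition despite the fixed overall proportion. Mostly congruent blocks produce more interference, so plot each block's effect against its proportion congruent, and check that the condition labels match the stimuli. Balance congruency and items within every block.
2. Sequences may differ. Interference is usually smaller after incongruent trials, and stimulus or response repeats can distort it. Reanalyse without repeats, split by previous congruency, and balance those transitions in future lists.
3. The estimates may simply be noisy. Put confidence intervals on the block differences and see whether odd and even trials show the same pattern. If noise dominates, pool blocks, aiming for roughly 100 trials per condition overall.
4. Practice, fatigue or restarting may contribute, particularly if the change is gradual or concentrated after breaks. Give about 30 practice trials, standardise breaks at 30 to 60 seconds, and discard two warm-up trials per block.

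The decisive test is to run a new group with list order counterbalanced and see whether the pattern follows the list or its position. After that, generate fresh constrained sequences for each participant. For existing data, report the pooled effect and avoid interpreting block differences as adaptation.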